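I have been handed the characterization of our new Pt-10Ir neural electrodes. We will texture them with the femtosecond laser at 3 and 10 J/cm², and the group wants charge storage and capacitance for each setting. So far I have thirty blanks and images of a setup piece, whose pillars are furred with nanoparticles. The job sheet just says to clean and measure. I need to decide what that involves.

The particles have to come off, since they add charge storage that disappears as they detach. My reflex would be ethanol sonication, but near 10 J/cm² a single minute can break away 5–10 µm of the pillar structure itself. I would underreport both quantities, and my final images would look fine. I will use CO₂ snow, which should give comparable stability with more performance left. It can still remove 2–4 µm pieces, so I cannot call it harmless.

First, I will fix each blank down and point the nozzle at the laser spot, about 30° to the stage.

Second, I need to choose timing. At 3 J/cm² I will lase each segment and then spray. At 10 I will also try simultaneous spraying, which may do better there. It smooths one side of the pillars and lowers effective fluence by about a sixth, so I will measure the energy transmitted through the jet.

Third, I will tune distance and duration using matched before-and-after fields at 1,000×, 5,000× and 20,000×. I will size any missing features and keep the lightest spray that clears the particles. For simultaneous spraying I must compare separate parts.

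Fourth, at least three electrodes per condition, uncleaned controls included, get 45 cycles in phosphate-buffered saline at 50 mV/s, from −0.6 to 0.8 V against Ag/AgCl.

Fifth, I will reconstruct heights from 0° and 15° SEM pairs taken before and after cycling. Root-mean-square height and Sdr (true area/projected area − 1) should shift far less than in controls. The deep 10 J/cm² textures reconstruct poorly, so I will compare their images directly, remembering that gray patches may be salt.

Finally, I will rank stable surfaces by one-cycle ∫|I|dt per geometric area and Randles-fit capacitance per area. Impedance at 1 kHz will barely distinguish them. Support for all this is limited, and the penalty varies with fluence, so I will rely on my own measurements and claim nothing about implanted life.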